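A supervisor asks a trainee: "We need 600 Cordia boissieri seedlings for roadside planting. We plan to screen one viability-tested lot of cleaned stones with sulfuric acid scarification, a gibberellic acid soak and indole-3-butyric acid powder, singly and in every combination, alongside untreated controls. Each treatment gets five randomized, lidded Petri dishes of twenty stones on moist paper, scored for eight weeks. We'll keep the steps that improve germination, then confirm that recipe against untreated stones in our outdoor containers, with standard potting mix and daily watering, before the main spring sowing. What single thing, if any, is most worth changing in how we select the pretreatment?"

Your eight treatments, with 100 stones each, should reveal large effects and interactions, and one viability-tested lot keeps seed quality comparable. Acid could injure embryos, but that would appear as poor germination, so the screen already catches it.

I'm more concerned about effects that would earn a step its place for the wrong reason. Sulfuric acid disinfects stones as well as eroding them. Rooting powder coats them with a carrier, usually talc, which can alter surface wetness, and some products include fungicide. Over eight weeks on damp paper under a lid, either treatment could win by limiting mold. In watered potting mix, the powder can wash away and the stones meet fresh microbes, so that advantage may disappear. I can't tell how much mold this lot will develop, but the dishes favor it.

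The hormones also keep acting after germination. Gibberellic acid can produce elongated, weak seedlings, and concentrated auxin held against an emerging radicle can stunt it. Both would count as successes in a germination tally, although you need 600 plants fit for a roadside.

Your outdoor confirmation would catch a recipe that performs worse than no treatment. However, it tests only the winning recipe, so it couldn't show that one ingredient was useless or harmful, or that a discarded combination would have produced more plants. An outright failure would leave you without a tested alternative just before spring sowing.

The risk of choosing the wrong recipe in dishes is substantial enough that I'd move the screen itself into your outdoor containers, with the usual mix and watering, in weather warm enough for germination. Keep the same 800 stones and randomized replication, and choose the treatment that yields the most healthy seedlings per stone sown.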